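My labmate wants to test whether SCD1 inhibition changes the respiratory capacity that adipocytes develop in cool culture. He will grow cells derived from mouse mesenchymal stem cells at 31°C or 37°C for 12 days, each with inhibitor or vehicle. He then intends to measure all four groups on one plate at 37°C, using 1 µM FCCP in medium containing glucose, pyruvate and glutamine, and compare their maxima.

The plan needs a duplicate plate measured at 31°C. Without inhibitor, cool-adapted cells outperform warm-grown controls under FCCP at that temperature, but a 37°C measurement hides their advantage, even though basal respiration remains about 2.5-fold higher. If the drug removed the gain, his single plate might show nothing. He should put all four groups on both plates, correct for the rate left after rotenone and antimycin, and compare inhibitor with vehicle within each. He should judge the drug only with both results in hand, stating the assay temperature for every maximum.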